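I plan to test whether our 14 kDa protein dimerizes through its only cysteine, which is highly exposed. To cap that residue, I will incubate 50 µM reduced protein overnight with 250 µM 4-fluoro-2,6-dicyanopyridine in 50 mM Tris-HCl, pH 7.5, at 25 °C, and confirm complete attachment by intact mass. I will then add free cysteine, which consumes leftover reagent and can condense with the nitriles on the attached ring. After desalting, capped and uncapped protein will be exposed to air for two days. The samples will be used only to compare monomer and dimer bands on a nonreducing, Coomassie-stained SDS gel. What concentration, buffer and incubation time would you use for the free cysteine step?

My first thought is a few millimolar cysteine in the same Tris buffer, since complete labeling leaves 250 − 50 = 200 µM reagent to consume. But that cysteine also meets the capped protein, so I need to consider what it can do there.

The cap forms by nucleophilic aromatic substitution, with the protein thiolate displacing fluoride. The ring nitrogen and two nitriles that activated that carbon are still present afterward. The product is therefore an electron-poor aryl thioether, and another thiolate could attack the same carbon and release the protein thiol. A highly exposed site offers little shielding, and excess cysteine would favor that exchange.

Could nitrile condensation get there first? It might, and forming thiazolines would change the ring's reactivity, but nothing here establishes that it would win. Lowering the cysteine concentration slows both reactions, so I cannot count on that for selectivity. The intact mass would not warn me either, because it is measured before cysteine is added.

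Any protein that lost its cap could then form a disulfide during two days in air. I would see dimer in the supposedly capped lane and might wrongly conclude that the cysteine is not responsible. Any cysteine carried through desalting could also form mixed disulfides, suppressing dimer in a similarly treated control.

So what does the step buy me? The sulfur is already blocked, and converting the nitriles adds nothing to a monomer-versus-dimer gel. Desalting readily separates the small reagent from a 14 kDa protein. The remaining nitriles react chiefly with 1,2-aminothiols, and with the only cysteine capped, the protein offers none.

I would therefore use no free cysteine at all. Once attachment is complete, I would desalt directly into thiol-free 50 mM Tris-HCl, pH 7.5, treat the uncapped sample identically, and expose both to air at the same protein concentration. I expect capped protein to remain monomeric and uncapped protein to gain a dimer band if the disulfide forms. I am unsure how much cap cysteine would actually remove, but confident that the step is unnecessary. My one precaution would be to repeat the intact mass after the two days to confirm that the cap survived.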